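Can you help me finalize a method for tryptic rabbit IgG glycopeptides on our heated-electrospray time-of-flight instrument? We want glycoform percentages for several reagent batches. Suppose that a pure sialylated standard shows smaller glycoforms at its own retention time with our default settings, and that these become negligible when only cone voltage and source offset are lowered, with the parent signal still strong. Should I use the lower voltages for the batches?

Yes, use them. Desolvation heat, gas flow and capillary voltage become the settings to pursue when in-source fragmentation persists through cone tuning, as it can for the Lys-C IgG1 Fc glycopeptide on a Xevo TQ-S. In your case, lowering cone and offset alone removes the fragments, and a pure standard rules out confusion with native smaller forms. The usual remedy is doing its job and leaving you enough signal. Keep the other source settings as they are, save the two lower voltages and measure the batches.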